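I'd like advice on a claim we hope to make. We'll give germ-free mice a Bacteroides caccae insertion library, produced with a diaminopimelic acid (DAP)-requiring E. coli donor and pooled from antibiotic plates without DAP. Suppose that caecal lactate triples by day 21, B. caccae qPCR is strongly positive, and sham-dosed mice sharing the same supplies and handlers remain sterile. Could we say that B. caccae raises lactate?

A husbandry breach is what most referees would suspect, but your sterile sham group makes that unlikely.

Those controls, however, say nothing about passengers in the dose itself. A production organism that survives its removal enters only the treated group, expands without much competition, and mimics a treatment effect. Your donor usually resists the selecting antibiotic, and E. coli can produce lactate, so you might overstate what B. caccae does.

As planned, you could write only that lactate rose in "animals given the library", with donor carryover not excluded. Donors can come through DAP-free selection into mice, by routes still unproven, and your qPCR would miss them. To say more, culture the outgrown inoculum in air with and without DAP, and shotgun-profile the caecal extracts beside sham samples, blanks and a donor spike. If only B. caccae appears, claim monocolonisation with a detection limit. If donor is confirmed, reproduce the rise with a pure culture first.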